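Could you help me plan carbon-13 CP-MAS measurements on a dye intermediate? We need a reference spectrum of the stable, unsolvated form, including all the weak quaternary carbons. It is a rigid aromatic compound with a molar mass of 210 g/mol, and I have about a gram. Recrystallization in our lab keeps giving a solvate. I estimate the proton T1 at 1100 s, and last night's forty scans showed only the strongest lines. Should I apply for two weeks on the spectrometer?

The 1100 s T1 is what stands out, since it makes you wait about 24 minutes per scan. Two weeks would improve signal-to-noise less than fivefold. Vigorous dry milling with paramagnetic copper(II) chloride can reduce such a T1 to around a second and leave the polymorph intact. Sensitivity in a fixed time goes as 1/√T1, so you could gain about thirtyfold. No solvent is needed, probably because spin diffusion connects interior protons to the copper.

1. Take a powder diffraction pattern and keep some material untreated.
2. Weigh out anhydrous CuCl2 for a mole fraction x of 0.016. The amount is sample mass × (134.45/M) × x/(1 − x), where M is your molar mass. For 200 mg of your compound, use 2.1 mg.
3. Ball-mill the two together, dry, for 30 minutes at 30 Hz.
4. Run diffraction again. If you see new reflections or an amorphous halo, start over with a fresh portion and gentler milling.
5. Measure saturation recovery using logarithmically spaced delays from 0.01 to 30 s, centred near 1 s. Include a few delays of several hundred seconds or more to expose poorly doped powder. If recovery is still slow, increase the milling or copper, then recheck diffraction and linewidths.
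6. Acquire with a recycle delay of 1.3 times the new T1. If T1 is 1 s, thirteen hours gives about 36,000 scans.
7. Compare the strong lines with last night's untreated spectrum. Should you fit any site populations, verify them independently, because diffraction can look unchanged even when populations shift.

These settings rest on little evidence and are not optimized, and it is unclear how much of the effect comes from milling alone. Your stable, unsolvated form is a sensible candidate, but it could still amorphize or react with copper, so complete the checks before adopting the spectrum as a reference.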